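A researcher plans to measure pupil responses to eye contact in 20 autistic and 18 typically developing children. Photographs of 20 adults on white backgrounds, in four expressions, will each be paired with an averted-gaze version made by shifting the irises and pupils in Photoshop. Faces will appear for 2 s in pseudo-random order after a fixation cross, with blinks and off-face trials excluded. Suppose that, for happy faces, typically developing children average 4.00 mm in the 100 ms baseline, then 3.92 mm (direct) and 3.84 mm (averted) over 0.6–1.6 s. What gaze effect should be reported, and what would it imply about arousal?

The obvious reading is that direct gaze leaves the pupil larger. Relative to baseline, the change is −0.08 mm for direct gaze and −0.16 mm for averted gaze, giving a direct-minus-averted effect of **+0.08 mm**, or 2% of baseline. Both responses are constrictions, as expected when a bright photograph appears, and arousal would show as a dilation that partly offsets this light reflex.

That interpretation would fail if the averted images were appreciably brighter, since they would then cause more constriction regardless of arousal. However, each is the same photograph as its direct partner, with the same skin, smile and white background. Moving the irises covers about as much white sclera as it uncovers, within a tiny fraction of the image. A 0.08 mm difference would need a luminance change of very roughly several percent or more, far beyond what this edit produces. Differences between expressions, such as visible teeth, do not enter a comparison made within happy faces, and the mixed order and common baseline give both conditions the same starting point.

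The straightforward reading therefore holds. The researcher should report 0.08 mm of relative dilation, meaning less constriction, for direct gaze, with its confidence interval across children. If statistically reliable, it is consistent with modestly greater arousal in typically developing children when a happy face looks at them than when it looks away.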